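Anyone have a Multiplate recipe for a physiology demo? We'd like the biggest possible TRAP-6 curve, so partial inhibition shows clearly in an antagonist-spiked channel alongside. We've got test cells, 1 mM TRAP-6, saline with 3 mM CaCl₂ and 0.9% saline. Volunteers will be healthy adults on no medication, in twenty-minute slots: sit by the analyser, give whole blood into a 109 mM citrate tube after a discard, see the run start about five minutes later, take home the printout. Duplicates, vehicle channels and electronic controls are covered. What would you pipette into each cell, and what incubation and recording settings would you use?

With 1 mM stock, 20 µL of TRAP-6 in a 620 µL final volume gives about 32 µM, already a near-maximal stimulus. More peptide would add little height and could overwhelm a competitive antagonist. Citrate lowers free calcium and blunts aggregation, so the saline with 3 mM CaCl₂ is the better diluent. It restores some calcium while leaving enough citrate to prevent clotting.

Suppose the antagonist channel comes out lower than its neighbour. The vehicle channel excludes a solvent effect, duplicates expose a bad cell, and electronic controls cover the instrument, so I would believe the inhibition.

Now suppose both curves are small and hard to tell apart. Medication is excluded, a low platelet count is unlikely in healthy volunteers, and the discard limits tissue factor from the puncture. What remains is the age of the blood. Platelet responses are unsettled just after collection, and Multiplate samples normally rest for about thirty minutes. At five minutes there is a real risk of a smaller, more variable curve, which would cost you the very headroom you want. Every channel would share that problem, so none of your controls would reveal it, and the short incubation in the cell does not replace the rest.

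Thirty minutes cannot fit inside a twenty-minute slot, but the slots can overlap with the testing. I would draw each volunteer's blood on arrival, invert it gently, and leave it capped and still at room temperature for thirty minutes. The run then falls in the second half of the next slot, and the donor can return to watch or collect the printout later.

For each cell, pipette 300 µL of the calcium saline, prewarmed to 37 °C, and 300 µL of rested, gently remixed blood, plus equal small volumes of antagonist or vehicle. Incubate with stirring for three minutes at 37 °C, add 20 µL of TRAP-6, record for six minutes, and compare the areas under the curves.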